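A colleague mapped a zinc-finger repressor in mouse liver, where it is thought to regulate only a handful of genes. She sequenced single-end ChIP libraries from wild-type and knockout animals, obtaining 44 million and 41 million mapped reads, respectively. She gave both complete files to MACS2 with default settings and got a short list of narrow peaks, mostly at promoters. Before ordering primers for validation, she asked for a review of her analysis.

Her peak calling is appropriate, and she should keep all her reads.

A short list deserves extra suspicion when a factor has few sites and its ChIP library is roughly ten or more times deeper than the control. In that case, the scaling inside MACS2 does not behave like drawing fewer reads, and the complete library can lose about half the peaks. The remedy would be to call several random subsets near the control's depth, then check completeness with relaxed calls filtered by irreproducible discovery rate.

Her ratio is 44 divided by 41, or about 1.07. The libraries are already matched, so MACS2 makes only a slight adjustment. Drawing smaller subsets would discard evidence and could cost her the weaker sites.

She can finish in the ordinary way.

1. Confirm that both files went through the same alignment and quality filters, so that processing differences cannot pass for binding.
2. Run strand cross-correlation, and check that the fragment length MACS2 used agrees with it. If it does not, rerun with `--nomodel --extsize L`, where L is the cross-correlation estimate.
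3. Otherwise, retain the output of `macs2 callpeak -t wt.bam -c ko.bam -g mm -q 0.05 -n liver`.
4. Judge quality with the small number of sites in mind. A fraction of reads in peaks below 1% or a normalized strand coefficient below 1.05 is expected for such a factor. Relative strand correlation tells her more.
5. View both tracks at each peak and around related genes. A convincing site is enriched in the wild type and lacks that enrichment in the knockout. Any site added by eye belongs in a separate list.
6. Confirm the sites by ChIP-qPCR on fresh wild-type and knockout livers, or by sequencing a biological replicate.

She can go ahead with the primers.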